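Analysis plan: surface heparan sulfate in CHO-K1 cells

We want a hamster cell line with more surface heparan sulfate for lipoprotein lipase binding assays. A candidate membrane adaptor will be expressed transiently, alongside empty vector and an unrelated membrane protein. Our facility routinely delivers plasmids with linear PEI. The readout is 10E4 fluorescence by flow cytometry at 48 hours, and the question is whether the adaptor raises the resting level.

Design. Each plasmid will be delivered with Lipofectamine, the primary comparison, and separately with PEI. Every run will include untreated cells and a single trypsin-free harvest. A fixed PEI dose is insufficient because PEI promotes proteoglycan internalization. An adaptor that opposes this loss could outstain both controls without changing the resting level.

Validity checks. Empty-vector wells will first be compared with untreated cells. If the lipid also alters staining, we will substitute electroporation or stable inducible expression. Adaptor surface expression must be similar between reagents, as judged with a probe that does not bind heparan sulfate.

Estimation. Using background-subtracted medians, we will calculate R = adaptor / empty vector for each reagent. We will report log(R with PEI) − log(R with lipid), with a confidence interval across independent transfections.

Decision. The adaptor advances if it raises staining with both reagents and exceeds untreated cells. Recovery toward the untreated level with PEI alone will be reported as PEI-dependent. Evidence for such protection is limited to one protein in a human line, so these runs must establish whether it matters in CHO-K1.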